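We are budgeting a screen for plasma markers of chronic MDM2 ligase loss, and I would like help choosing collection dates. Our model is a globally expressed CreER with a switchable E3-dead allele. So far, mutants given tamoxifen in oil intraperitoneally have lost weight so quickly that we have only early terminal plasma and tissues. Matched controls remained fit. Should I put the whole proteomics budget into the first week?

Weight and survival records from these mice reflect the genotype combined with the way it was induced. Once p53 is primed, tamoxifen in oil placed in the abdomen can badly damage the bowel, leaving matched controls untouched. Your first-week markers could therefore report diarrhea and wasting. Mutants dosed under the skin can recombine just as well and live for months, so settle delivery before fixing dates.

First, secure approval for subcutaneous injection. Mice above 20 g receive 3 mg on the first day and 2 mg on each of the next three. Volume equals dose over concentration, giving 150 µL and then 100 µL of a 20 mg/mL stock. Vary the dorsal site and inspect it for escaping oil.

Next, run a handful of mutants beside Cre-positive wild-type littermates, with daily weighing and necropsies 5 and 10 days after dosing begins. Compare gut sections, allele-specific PCR and p53 accumulation with your stored tissues, adding a Cre reporter if possible. A conditional Mdm2 deletion, if you keep one, confirms effective dosing by losing weight at roughly day 4. If your mutants still decline, compare routes with dose and switching matched before concluding that no chronic phase exists.

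Then set the calendar. Day 5 should capture the p21 surge in intestine and spleen, and day 10 its decline despite abundant p53. Reserve most of the budget for later bleeds, since liver and pancreas lag. Include lipase, ALT and AST throughout, as lasting pancreatic injury or passing liver injury can shape plasma at normal body weight.

Finally, use both sexes, budget for genotype-independent hernias in males near day 60, and list those losses apart. Repeat the recombination assay at termination, because regrowth of unswitched cells could erase a marker. Long-term evidence is sparse and ends at about four months, so confirm durability in your colony.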